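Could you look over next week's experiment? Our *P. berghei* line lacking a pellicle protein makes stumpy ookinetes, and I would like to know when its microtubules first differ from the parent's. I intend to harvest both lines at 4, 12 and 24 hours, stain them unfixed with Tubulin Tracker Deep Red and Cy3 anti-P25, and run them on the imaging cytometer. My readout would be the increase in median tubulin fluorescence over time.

The essential change is to permeabilize the older cells briefly. As written, your experiment will probably show fluorescence falling in both lines, because the dye labels 4-hour zygotes but hardly enters intact 24-hour ookinetes.

Start by supplementing PBS with 0.01% BSA, 2 mM glucose, 2 mM HEPES and 0.4 mM sodium bicarbonate. Handle parent and mutant together, loosen clumps through a 26-gauge needle, and hold back part of each harvest for direct staining.

**Put the 24-hour cells in this buffer with 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes, then wash them in buffer alone.** Omit this at 4 hours. At 12 hours, analyze both treated and untreated cells, since we do not know when the barrier develops.

Next, label for 45 minutes at room temperature in the same buffer, using your antibody and a 1:2000 dilution of tracker. Move the cells into calcium- and magnesium-free Dulbecco's PBS and strain through 40 µm mesh before acquisition. Pick out P25-positive events and divide them by circularity and aspect ratio, ignoring the tubulin channel. Remember that the round group can include unfertilized females as well as stalled zygotes.

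Look at the parent first. The support for this treatment is only qualitative and labs have had varying success, so satisfy yourself that it produces a peripheral signal missing from directly stained ookinetes. Only a portion will respond. If there are too few, try other concentrations and times, keeping the mildest that labels cells without distorting them.

Finally, replace median fluorescence with two readouts: the share of cells labeled and the pattern within those cells. Ask whether the mutant progresses from a focus to a peripheral array as the parent does. Intensity across ages confounds polymer with uptake. Back up any difference with fixed-cell immunofluorescence or electron microscopy, and describe treated cells as unfixed, since their viability and motility have not been established.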